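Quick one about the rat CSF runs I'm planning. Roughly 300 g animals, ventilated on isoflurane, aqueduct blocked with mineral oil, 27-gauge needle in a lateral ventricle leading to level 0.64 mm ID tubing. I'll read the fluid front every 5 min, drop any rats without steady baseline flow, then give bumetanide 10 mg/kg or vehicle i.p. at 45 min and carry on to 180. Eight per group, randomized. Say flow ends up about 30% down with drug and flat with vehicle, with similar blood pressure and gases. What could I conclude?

I'll first ask whether the setup could create the drop. Oil could leak, the needle could clog, and isoflurane alters cerebral blood flow, but both groups share these, and a flat vehicle trace argues against drift. Any alkali or solvent needed for bumetanide is covered by a matched vehicle. The tubing holds about 0.32 µL per millimetre, so a rough flow of 1 µL/min moves the front 15 mm per reading. A 30% fall is easily resolved, while evaporation is negligible and capillary pressure stays constant in a level, uniform bore.

Then I consider what else bumetanide does. This dose causes brisk diuresis, which could concentrate plasma and draw water away from the ventricles. However, loop diuretics produce roughly isotonic or mildly hypotonic urine, so I'd expect only a small osmolality rise, and similar pressure and gases argue against major circulatory effects. It could contribute, but is unlikely to explain everything.

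I would conclude that systemic bumetanide reduces CSF production, measured as outflow from the lateral and third ventricles, by about 30% in these anaesthetized rats. Attributing that specifically to choroid plexus NKCC1 would take more, such as intraventricular dosing or fluid replacement with plasma osmolality measurements.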